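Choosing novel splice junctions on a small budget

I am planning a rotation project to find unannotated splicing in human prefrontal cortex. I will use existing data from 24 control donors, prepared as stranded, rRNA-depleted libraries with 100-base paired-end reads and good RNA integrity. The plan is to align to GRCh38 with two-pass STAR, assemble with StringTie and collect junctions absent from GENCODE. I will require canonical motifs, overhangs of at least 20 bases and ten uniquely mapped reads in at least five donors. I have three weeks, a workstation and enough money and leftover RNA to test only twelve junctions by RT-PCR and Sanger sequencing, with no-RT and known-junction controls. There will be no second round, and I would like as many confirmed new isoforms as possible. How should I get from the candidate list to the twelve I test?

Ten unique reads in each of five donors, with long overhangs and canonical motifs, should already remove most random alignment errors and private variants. Systematic errors are another matter, since they recur just as real junctions do. Where might those come from in these data? Depleting rRNA leaves abundant unspliced RNA, much of it from repeats that are heavily edited in brain. An aligner can explain away the mismatches by jumping from one repeat copy to a similar one nearby, and report the gap as an intron. Some such jumps will have canonical motifs and unique placements, so they could sit high on your list and then fail at the bench.

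The useful question for each candidate is whether its two splice sites lie in near copies of the same sequence. Run EASTR between STAR and StringTie to test this. It aligns the two flanks, checks how often they occur in the genome, and removes reads supporting suspect junctions. That spares real exons that merely overlap a repeat, which a blanket mask would lose.

From what remains, choose the twelve with the strongest support and highest share of local splicing, one per gene, and test each in your best expressing donor.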